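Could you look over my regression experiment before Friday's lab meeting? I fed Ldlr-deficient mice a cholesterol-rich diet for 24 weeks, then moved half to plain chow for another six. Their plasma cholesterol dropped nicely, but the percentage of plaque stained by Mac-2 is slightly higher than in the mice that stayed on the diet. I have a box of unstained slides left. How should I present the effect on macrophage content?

Reporting that chow increased macrophages could get the direction wrong. Mac-2 labels only those carrying galectin-3, a share that shrinks in advanced plaques and tends to grow after cholesterol withdrawal. Fewer macrophages could therefore give more staining.

Test this on your spare slides. Stain three to five per mouse for CD68, galectin-3 and nuclei, and count throughout each plaque. Present CD68 as macrophage content, with double-positive cells divided by CD68-positive cells in a separate panel. Until then, call your result Mac-2-positive area and say the total is unknown.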